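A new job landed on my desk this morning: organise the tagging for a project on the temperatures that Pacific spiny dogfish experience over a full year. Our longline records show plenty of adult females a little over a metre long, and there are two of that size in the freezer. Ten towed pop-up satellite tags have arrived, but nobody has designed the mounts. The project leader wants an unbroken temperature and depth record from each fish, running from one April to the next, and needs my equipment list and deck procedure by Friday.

What matters most is the tissue that will carry the load. My first instinct would be to wire plates through the muscle near the back of the first dorsal fin. In the closely related spurdog, though, that muscle is thin, and wires can creep through it, presumably under drag, until everything falls off at around six or seven months. That would cost us the winter. My species also has a first dorsal spine, so I will anchor the front wire in the cartilage at its base.

1. I will start by dissecting one of the frozen females. There is no established needle depth, so I need to see where the cartilage lies and how much room there is above the vertebral column.
2. For each fish I will pack two plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads to go under them, 0.8 mm stainless steel wire and 1 mm braided nylon for the harness.
3. On deck, I will hold a padded plate on each flank below the fin, with the front holes over the spine's base.
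4. I will push a hollow needle straight across through the cartilage just where the spine starts, avoiding both the hard spine and the backbone. It should feel firmer than muscle.
5. A second needle will go parallel to it through the muscle under the fin, one hole spacing back. Then I can draw the wires through and fasten the plates.
6. I will leave just enough harness loop for the tag to trail clear of the fin, since extra length invites tangling.

I must tell the project leader that this is an extrapolation. Support is thin even in spurdog, and does not cover other species, smaller fish or more than a year. To check it, I will assign a cause to every early ending, retrieve what tags I can and examine recaptures for shifted wires. A tag that floats up early still carrying its plates and harness would point to pull-through.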